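Can keeping an animal still change what happens inside it? In zebrafish embryos, the anaesthetic tricaine abolishes a heat shock reporter's response to mild warming, probably because the response depends on muscle activity. A step taken purely for handling can thus be an experimental treatment in its own right.

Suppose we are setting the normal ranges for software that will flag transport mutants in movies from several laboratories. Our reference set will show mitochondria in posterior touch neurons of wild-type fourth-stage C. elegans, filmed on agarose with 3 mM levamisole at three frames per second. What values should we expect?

This reference also comes entirely from drugged animals, so any drug response becomes part of the definition of normal. Levamisole corresponds to tricaine, and transport to the reporter, although here the effect isn't simple suppression. The software could flag healthy, undrugged worms as having too few moving mitochondria. The fish can be anaesthetised after induction, but transport must be filmed as it happens, so we need another restraint.

Expect around 40% moving, about twice the drug-free figure, and anterograde speeds about a quarter lower. Build the reference as follows.

1. Film about fifteen larvae each with a microfluidic membrane alone, levamisole alone and both, keeping device pressure constant.
2. Fix the axonal region and movie length, and count movement as at least 0.6 μm over five frames.
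3. Set baseline ranges for fraction and speed from the drug-free group.
4. Judge levamisole movies only against references matched for dose and exposure.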